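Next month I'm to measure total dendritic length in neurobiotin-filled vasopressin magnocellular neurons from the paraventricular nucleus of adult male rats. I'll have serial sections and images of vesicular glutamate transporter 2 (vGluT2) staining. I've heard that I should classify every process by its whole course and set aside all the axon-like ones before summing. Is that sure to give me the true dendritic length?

It will give me a clearly defined length, but it isn't sure to give the true one, because some axon-like processes could turn out to be beaded dendrites. It is still the right way to measure. Good fills of these cells show some two to four axon-like origins, and subtracting just one axon would bury the others in my dendritic total.

I'll trace each process at 100× from section to section, watching for origins on proximal dendrites as well as the soma. First I'll set aside the main axon or axons, which curve past the fornix toward the pituitary, and their collaterals. Next I'll separate processes with their own origins that extend far at unchanging width, ramify into many thin beaded strands, or stain for vGluT2. Any other short, finely beaded ones go in an ambiguous column.

If ordinary dendrites sum to D and ambiguous processes to B, I'll report both D and D + B. Beside those I'll give fill extent, origins per class and the length of the additional axon-like processes, so that readers can see exactly how much the classification changes the total.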